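Dear colleague,

Every responsive system has a level below which it shows nothing, and that level varies. A test set up for a sensitive system can thus make a less sensitive one seem dead.

Immunologists meet this when a stain for the protein LRRK2 lights up human cells but cannot tell normal mouse cells from those lacking the gene. Mice probably just have less of it.

Developmental biologists meet it when they grow neurons on stripes of a guidance protein. One population avoids the stripes and another appears oblivious, until fivefold more protein makes it collect on them. In both fields, a difference of degree looks absolute.

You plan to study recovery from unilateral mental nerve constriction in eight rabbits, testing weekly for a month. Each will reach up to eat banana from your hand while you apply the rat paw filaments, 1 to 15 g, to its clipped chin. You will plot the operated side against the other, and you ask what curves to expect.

I suspect two flat lines at 15 g. Your strongest filament is like the standard dose on the stripes, proven on another target, and the feeding rabbit may be the population that needs more. You could miss both the injury and the recovery. Fortunately, whereas the mouse staining is helped by raising the amount of protein in the cells, you can simply increase the stimulus.

Rats trained to rear and eat from the fingers have chin thresholds averaging about 16–32 g, and need filaments up to 40 g. I can't promise that range for rabbits, so try 26, 33 and 40 g before surgery, and proceed only when three baselines lie inside your series. Add shams, too. In rats the uninjured side's threshold can rise after surgery and mimic hypersensitivity opposite, so plot each side against its own baseline and the shams.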